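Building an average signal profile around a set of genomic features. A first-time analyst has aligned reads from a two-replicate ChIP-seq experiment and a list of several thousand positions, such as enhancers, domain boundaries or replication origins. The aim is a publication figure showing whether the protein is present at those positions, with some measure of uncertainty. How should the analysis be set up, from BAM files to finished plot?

Use deepTools to plot ChIP enrichment over input around the features, alongside matched control positions, then add confidence bands in R or Python.

1. Check that the BAMs and BED file share a genome build and chromosome names. Use input from the same cells and protocol, at similar depth. Remove duplicates, reads with mapping quality below about 20 and features in blacklisted regions, then index the BAMs.

2. Run bamCoverage on each replicate and input with CPM normalization, 10 to 25 bp bins and reads extended to fragment length. Inspect the tracks in IGV, then make log2 ChIP/input tracks with bamCompare, using 50 bp bins. Keep the replicates separate.

3. Generate control positions. Shuffling within chromosomes with bedtools shuffle gives a baseline, but matching for GC content and accessibility is more convincing, because open chromatin appears enriched in many ChIPs.

4. Run computeMatrix reference-point with --referencePoint center. Start with 3 kb on each side in 50 bp bins for enhancers, or 50 to 100 kb in 1 kb bins for coarsely mapped boundaries or origins. The curve should flatten at both edges. Include strand if orientation matters.

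5. Load the matrix and average each column. Resample whole rows with replacement 1,000 times, recalculate the means and take the 2.5th and 97.5th percentiles for a pointwise 95% band. If features cluster, resample genomic blocks instead.

6. Plot each replicate with its band, and the controls in grey on the same axes. The bands describe uncertainty across sites, while agreement between the two curves shows reproducibility. Also plot ChIP and input separately at features and controls. Readily recovered chromatin can raise both without any binding, while an input dip can create a false peak in the ratio.

7. Add a sorted heatmap with plotHeatmap to reveal whether a few extreme sites drive the average. Export as PDF, stating the feature count, normalization, bin size and meaning of the bands in the legend.

A central rise in ChIP/input above the controls in both replicates shows enrichment, but input does not capture nonspecific pulldown, especially at active promoters and highly transcribed genes. Before claiming binding, check that the rise disappears with the same antibody in knockout or untagged cells, or confirm it with an independent assay. IgG helps failing those, but can miss these artifacts.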